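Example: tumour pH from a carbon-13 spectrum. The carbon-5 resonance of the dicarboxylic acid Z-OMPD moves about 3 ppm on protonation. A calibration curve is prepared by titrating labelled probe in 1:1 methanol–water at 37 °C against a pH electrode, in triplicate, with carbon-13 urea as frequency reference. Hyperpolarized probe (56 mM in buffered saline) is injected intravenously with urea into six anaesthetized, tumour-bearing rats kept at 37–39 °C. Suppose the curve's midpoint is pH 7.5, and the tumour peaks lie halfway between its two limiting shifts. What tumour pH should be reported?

No tumour pH should be reported from this curve. The apparent answer of 7.5 is too high, probably by roughly one unit.

A peak halfway between its limiting shifts means that the probe is half protonated, so the pH equals its pKa in the surrounding medium. The calibration, however, measured the pKa in 50% methanol. That solvent stabilizes carboxylate ions less well than water does, typically raising a carboxylic acid's apparent pKa by around one unit. It also alters the electrode response and may move the limiting shifts.

Could tissue protein, salt, temperature or probe concentration matter as well? Temperature is already matched, and the others would probably contribute a tenth or two of a unit, much less than the solvent. Triplicate titrations simply reproduce the solvent error.

Repeat the titration at 37 °C in aqueous buffer of physiological ionic strength, or in plasma, with the same urea reference, and convert the existing spectra again. The tumours will probably prove acidic, at roughly pH 6.5, but the reported value must come from the new curve.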